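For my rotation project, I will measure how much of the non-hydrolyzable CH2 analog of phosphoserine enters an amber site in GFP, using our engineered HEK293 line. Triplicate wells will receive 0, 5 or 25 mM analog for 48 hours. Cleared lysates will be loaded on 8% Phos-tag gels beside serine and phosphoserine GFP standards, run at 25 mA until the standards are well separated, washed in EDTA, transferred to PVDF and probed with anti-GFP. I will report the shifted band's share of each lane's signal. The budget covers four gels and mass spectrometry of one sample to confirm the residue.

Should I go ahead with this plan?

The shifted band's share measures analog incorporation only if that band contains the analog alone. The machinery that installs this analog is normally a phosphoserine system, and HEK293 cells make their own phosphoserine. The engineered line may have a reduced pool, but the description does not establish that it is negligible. So you need to know where the analog itself migrates, and how long a run keeps it measurable. Your two standards leave both points open. The answer so far comes from limited experimental evidence, since general principles do not supply it. This analog tends to be retarded much more than phosphoserine, and a run long enough to resolve phosphoserine from serine can blur it until part of its signal is lost in the background. The spacing may vary with the site and the gel, so it deserves a quick look in your system.

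Change the plan to a shorter run. Pilot untreated and 25 mM lysates for around 100 minutes, blotting right to the top of the resolving gel, and keep the shortest time that gives a sharp, separate, analog-dependent band. It is fine for the standards to overlap, because cellular phosphoserine should then stay with the unshifted protein. Quantify the high band as a fraction of both bands at each dose, and use the mass spectrometry to confirm the residue.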